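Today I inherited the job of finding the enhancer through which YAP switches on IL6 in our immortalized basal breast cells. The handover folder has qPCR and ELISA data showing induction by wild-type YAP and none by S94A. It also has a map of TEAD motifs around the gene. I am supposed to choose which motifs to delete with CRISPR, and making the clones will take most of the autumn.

First I must deplete all expressed TEADs and see whether wild-type YAP still induces IL6. The motif map assumes that S94A affects only TEAD, but it impairs SRF association too. IL6 can even climb after TEAD knockdown while the mutant remains inactive.

I'll measure IL6 in YAP and vector cells under both TEAD and control hairpins, using falling CYR61 and ANKRD1 to confirm the knockdown worked. If healthy cells lose the increment over vector, I'll design the deletions. If it survives intact or grows, I'll knock down SRF before choosing any motifs.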